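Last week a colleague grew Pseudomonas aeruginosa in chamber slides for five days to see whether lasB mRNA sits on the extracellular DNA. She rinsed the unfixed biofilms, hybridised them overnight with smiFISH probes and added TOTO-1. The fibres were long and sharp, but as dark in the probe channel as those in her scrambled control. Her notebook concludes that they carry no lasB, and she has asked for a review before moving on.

Reporting absence would mistake hidden RNA for missing RNA. The DNA in an intact fibre blocks probes from reaching transcripts bound to it, so these slides would probably look dark either way.

She should repeat the experiment with a limited digestion ahead of hybridisation. Separate wells should receive RNase-free DNase I at 0, 0.02, 0.05 and 0.1 mg/mL for 30 minutes at 37°C. The buffer is 100 mM Tris at pH 7.5, containing 25 mM MgCl2 plus CaCl2. After one nuclease-free water rinse and 15 minutes in fresh 40% formamide in 1× SSC at 22°C, she can probe as before.

Signal is likely to become clear around 0.05–0.1 mg/mL. Because fibres start breaking up at the upper end, she should settle on the weakest treatment that reveals lasB along continuous ones.

Her scrambled control also needs repeating at that dose, alongside FLAP-only and knockout wells, since an undigested blank cannot establish specificity. The existing images remain useful for showing native architecture, but the notebook conclusion should wait.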